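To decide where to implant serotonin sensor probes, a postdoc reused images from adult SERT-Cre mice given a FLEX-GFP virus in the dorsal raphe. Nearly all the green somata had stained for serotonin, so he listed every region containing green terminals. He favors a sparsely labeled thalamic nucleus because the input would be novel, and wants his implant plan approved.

These images show axons from any neuron expressing the virus, and FLEX vectors sometimes express without Cre. Despite convincing somata, stray axons could account for a sparse target, although how often is unknown. Before implanting, stain spare sections from every candidate region for GFP, serotonin transporter (SERT) and serotonin. In confocal stacks, require either marker to follow the GFP fibers through successive planes, since chance crossings can mimic overlap. Choose implant sites only among confirmed fields. If the thalamic fibers carry GFP alone, list them as unconfirmed and postpone that surgery.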